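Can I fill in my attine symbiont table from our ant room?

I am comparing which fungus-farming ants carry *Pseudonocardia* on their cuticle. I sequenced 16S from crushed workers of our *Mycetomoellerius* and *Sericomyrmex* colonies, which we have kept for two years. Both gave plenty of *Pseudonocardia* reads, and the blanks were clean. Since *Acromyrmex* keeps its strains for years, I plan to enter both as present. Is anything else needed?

Best answer: Enter both as unknown. Captive attines can pick up cuticular *Pseudonocardia* that wild conspecifics lack, and retention in *Acromyrmex* does not establish retention in other genera. Such colonization would also give plentiful reads and clean blanks. How often it happens is unknown.

Crushing also mixes in gut *Pseudonocardia*, which is nearly identical by 16S.

Preserve young workers and foragers from several wild colonies at collection, then sequence propleural plates and guts separately. Consistently positive field plates mean present. Adequately sampled negative ones mean absent, whatever your captive ants carry.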